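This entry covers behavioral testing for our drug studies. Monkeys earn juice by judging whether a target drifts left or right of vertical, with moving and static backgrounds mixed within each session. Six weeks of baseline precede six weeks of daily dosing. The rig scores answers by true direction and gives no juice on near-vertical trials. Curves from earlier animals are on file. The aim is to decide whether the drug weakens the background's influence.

Dosing follows weeks of rewards for true direction. Withholding juice near vertical still leaves one-sided errors elsewhere, so learned compensation could mimic a drug effect.

1. Jointly fit curve midpoints as P_c + D, fixing P_c at zero for static backgrounds, to separate perceptual shifts (P_c) from shared decision bias (D).
2. Update every trial, using priors from archived curves to steady early estimates.
3. From baseline onward, reward "right" above the estimated P_c and "left" below, so compensation gains nothing.
4. Check baseline for shrinking shifts, because this scheme has limited validation.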